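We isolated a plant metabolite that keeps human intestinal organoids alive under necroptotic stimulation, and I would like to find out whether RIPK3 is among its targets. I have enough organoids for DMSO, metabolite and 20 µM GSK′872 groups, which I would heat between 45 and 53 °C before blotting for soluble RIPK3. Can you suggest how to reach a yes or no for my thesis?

A quick reading would turn an unchanged curve into an unjustified no. GSK′872 itself binds RIPK3 without detectably shifting it in cells. That evidence is limited, but expect the same in organoids unless your blots reproducibly show otherwise.

Base your answer on recombinant human RIPK3 kinase domain. Titrate the metabolite in a dye-based melt alongside 30 µM GSK′872, then in an ADP-detection assay alongside 1 µM. Stabilization plus inhibition supports yes. If the metabolite produces neither and GSK′872 produces both, write that it probably does not target this domain.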